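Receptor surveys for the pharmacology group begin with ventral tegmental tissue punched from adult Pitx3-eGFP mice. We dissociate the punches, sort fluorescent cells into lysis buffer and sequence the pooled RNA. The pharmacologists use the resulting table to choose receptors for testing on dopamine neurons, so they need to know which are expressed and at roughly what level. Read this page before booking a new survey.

1. Require a Dat-Cre-driven red reporter alongside GFP when sorting live, nucleated singlets. This matters most, because GFP also admits neurons with little dopamine transporter (Dat), and about half are non-dopaminergic. Their receptors would enter the shortlist.

2. Tell the pharmacologists that this gate omits Th-positive, Dat-low neurons. If those matter, sequence single cells and report them separately.

3. Count GFP, TH and Slc6a3 overlap in age-matched sections covering the punched region. Include the midline, where Dat-low cells concentrate.

4. Score the same markers in individual cells from GFP-only and double-positive aliquots. Pooled Th enrichment looks reassuring even when purity is poor.

5. Compute each group's relative recovery, [s/(1−s)]/[t/(1−t)], from its sorted share s and tissue share t. Across the midbrain, isolation can turn a Dat-low tenth into a majority, but supporting evidence is sparse and punches may differ.

6. Weight any subtype profiles by your tissue counts, because sorted proportions partly reflect which cells withstand preparation.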